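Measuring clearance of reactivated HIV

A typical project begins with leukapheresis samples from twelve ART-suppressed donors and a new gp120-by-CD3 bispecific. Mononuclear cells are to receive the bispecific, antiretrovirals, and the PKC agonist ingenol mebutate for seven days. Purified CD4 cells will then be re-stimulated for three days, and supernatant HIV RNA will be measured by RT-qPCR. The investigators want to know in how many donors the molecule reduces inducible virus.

The natural first design compares active and irrelevant-target bispecifics, both with agonist. That comparison is fair, but its negative results are ambiguous. In some donors, the agonist alone lowers the later response and may leave a working bispecific little to remove.

Run four replicated arms for every donor: vehicle (V), agonist only (A), agonist with control bispecific (C), and agonist with an equal concentration of active bispecific (T). Re-stimulate the same number of viable cells from each.

Begin with A/V, marking donors whose drop exceeds replicate scatter under a rule set before T is inspected. Check that C/A is near one and that C is comfortably quantifiable. Then compute 100 × (1 − T/C) from medians and compare T with C by rank test.

In marked donors, an absent reduction does not settle whether the molecule can kill. Show all twelve, pooled and grouped, and consider recruiting more. Perhaps half could be marked, although that estimate rests on little evidence and your own A/V values should replace it.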